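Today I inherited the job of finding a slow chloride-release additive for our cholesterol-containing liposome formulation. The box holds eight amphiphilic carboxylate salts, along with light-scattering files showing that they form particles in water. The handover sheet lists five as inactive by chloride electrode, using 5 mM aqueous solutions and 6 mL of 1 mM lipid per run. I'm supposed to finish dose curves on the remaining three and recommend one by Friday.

I can't discard those five yet. The particles tell me these salts self-associate, and with such compounds a negative from water can become a positive from DMSO.

I'll remake all eight at 5 mM in neat DMSO and dose the stirred liposomes directly. Each run contains 6 µmol of lipid, so 10 mol% takes 120 µL. For the curves I'll vary only the volume, because a stronger stock might aggregate differently. Leakage in matching solvent blanks will set my ceiling, and Hill fits of the 270-second efflux will give the doses for 50% release.

Will this hold with cholesterol present? I don't know, since the evidence is narrow and labs disagree. For unknown reasons, stocks in 95:5 water/ethanol sometimes do as well as DMSO in pH-gradient experiments. I'll therefore compare that mixture, water and DMSO at equal doses in a single batch, each against its blank.

My recommendation will list stock solvent and concentration. If production needs aqueous addition, the winner must pass that way too.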